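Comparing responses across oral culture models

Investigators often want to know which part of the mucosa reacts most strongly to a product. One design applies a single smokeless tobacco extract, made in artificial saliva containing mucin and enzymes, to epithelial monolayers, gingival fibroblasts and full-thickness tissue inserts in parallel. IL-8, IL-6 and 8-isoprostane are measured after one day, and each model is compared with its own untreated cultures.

A shared vehicle does not give a shared background. Complete saliva can lower IL-6 in epithelial cells and raise it in fibroblasts, creating an apparent difference in product sensitivity. Omitting the proteins is no remedy, since 5–20% salt-only saliva can lift epithelial IL-8 as much as about 15-fold with viability intact. Full-thickness tissue usually escapes a consistent IL-8 rise, but its IL-6 and 8-isoprostane can shift.

Measure blanks for every model and endpoint before fixing the design. Compare 1, 2.5, 5, 10 and 20% saliva with medium in monolayers. Compare 20–100% apical saliva with buffer in tissues, and include air-exposed inserts. Assay samples neat, 1:5 and 1:25.

For each pairing of recipe and model, retain the highest percentage whose blank-to-control ratios meet a tolerance preset from control variability. If none does, replace the model or extract in medium. Hold saliva constant across doses and compare extract-to-blank ratios at equal product doses, showing concentrations and vehicle effects alongside.

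These patterns are not well established across donors. Repeat with several, and confirm each model's response to a known stimulus in its vehicle.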